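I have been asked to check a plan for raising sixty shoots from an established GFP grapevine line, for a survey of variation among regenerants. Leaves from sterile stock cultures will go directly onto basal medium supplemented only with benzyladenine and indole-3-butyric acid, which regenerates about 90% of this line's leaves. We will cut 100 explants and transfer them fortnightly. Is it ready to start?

Contamination is what people usually fear with vine leaves, but these come from sterile cultures.

What makes me pause is using an ordinary regeneration rate to predict a harvest of transgenic shoots. Such a forecast can fail when the tissue undergoes treatments that were missing when the recipe was chosen. After Agrobacterium infection and selection, grapevine may need a different auxin to make any transgenic shoots, although nobody knows why.

Is there any such gap here? These leaves already carry GFP, and go straight from the stock jar to antibiotic-free medium. Nothing is inoculated or selected, and the 90% applies to this very line, handled in this very way. I can expect around ninety responding explants, comfortably more than we need. I'll approve the usual medium, cut the hundred pieces, and take one shoot from each of sixty.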